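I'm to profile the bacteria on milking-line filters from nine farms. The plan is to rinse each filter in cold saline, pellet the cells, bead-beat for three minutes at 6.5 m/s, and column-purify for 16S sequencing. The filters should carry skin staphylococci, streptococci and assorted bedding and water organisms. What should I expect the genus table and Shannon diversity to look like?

I'd be giving one fixed treatment to things of very different toughness, then reporting shares. Anything that holds out will shrink in the table, and everything else will grow to fill the gap. Cellulose analysts have this trouble: acid probably penetrates coarse powders too slowly, so glucose reads low and the minor sugars look too prominent.

My coarse powder would be cells whose walls survive the beads. That is the probable reason why beating alone can give less Staphylococcus and Streptococcus, and lower diversity, in raw milk. So I suspect I'll get healthy yields and too few cocci, and might underrate what comes from the cows' skin. But filters aren't milk, and even for milk the reports don't all agree.

I'll settle it by splitting one rinse into replicates. Half will go straight to beads. Half will first get lysozyme plus mutanolysin at 37 °C and then proteinase K at 55 °C, for 30 minutes each. The enzymes stay unless proportions and diversity differ no more than replicates do. Nor can I assume that three hard minutes is best. I'll compare it with 10 seconds at 4 m/s on a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium, and use whichever comes closer to what went in.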